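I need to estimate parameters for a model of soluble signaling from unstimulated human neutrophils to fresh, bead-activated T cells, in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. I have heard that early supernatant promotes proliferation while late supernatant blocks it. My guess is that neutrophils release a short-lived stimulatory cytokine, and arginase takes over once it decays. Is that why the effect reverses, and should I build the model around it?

I should plan around the reversal, but my explanation is only partly right. Arginase does cause the late suppression by gradually depleting arginine. However, stimulation is still present at 72 hours, and blocking the enzyme reveals it. Fitting a decay rate to uninhibited supernatants would mistake masking for disappearance.

I have no grounds for calling it a cytokine either. The late activity is under 3 kDa and probably a small released substance, possibly just a nutrient. Whether it also accounts for the early boost remains open.

To separate the terms, I will condition at 2.5 million neutrophils/ml for 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start. I will measure proliferation and remaining arginine, including cell-free and inhibitor-only controls. Suppression cannot simply scale with enzyme activity, which is already considerable at 24 hours while the supernatant still stimulates.

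I will fit an empirical stimulation term to the inhibited series, then use the paired uninhibited series to fit a limitation term based on remaining arginine.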